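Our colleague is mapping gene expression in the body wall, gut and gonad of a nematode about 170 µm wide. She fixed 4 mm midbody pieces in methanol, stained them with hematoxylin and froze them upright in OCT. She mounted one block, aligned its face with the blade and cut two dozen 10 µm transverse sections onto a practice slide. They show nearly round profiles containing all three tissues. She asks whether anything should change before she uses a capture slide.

Her mounting can stay as it is.

The angle at which a thin worm froze becomes critical when each section must contain its whole length. The number of such sections is roughly (d − L tan θ)/t, for diameter d, length L, tilt θ and thickness t, so a degree or two can remove much or all of the series. Aligning the block face cannot fix that. The remedy there is to transfer the piece onto an OCT bed already cut flat on the chuck.

She, however, is cutting across the worm. A piece that leans slightly still presents a complete cross-section at each pass. Its outline lengthens in one direction by a factor of 1/cos θ, which is under half a percent at 5°. She also has 4 mm of depth, enough for about 400 cuts. Transferring the piece would add handling and a chance of warming it for little gain.

She should proceed in the ordinary way:

1. Attach the molded block to the chuck with OCT and let it reach cutting temperature.
2. Align the face with the blade and lock the head.
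3. Trim until the stained dot appears, then pass any tissue crushed when the piece was cut.
4. Examine a section on plain glass to confirm that the body wall, gut and gonad are intact.
5. Collect 10 µm sections within the capture area and record their order. Trim the surrounding OCT so that it does not overlap between sections, since overlap can weaken attachment.
6. Keep the slide cold and continue with the platform's protocol.

If she has not yet checked this batch's RNA integrity, she can do so on pooled spare sections before using the capture slide. The round, complete profiles on her practice slide are just what her question requires.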